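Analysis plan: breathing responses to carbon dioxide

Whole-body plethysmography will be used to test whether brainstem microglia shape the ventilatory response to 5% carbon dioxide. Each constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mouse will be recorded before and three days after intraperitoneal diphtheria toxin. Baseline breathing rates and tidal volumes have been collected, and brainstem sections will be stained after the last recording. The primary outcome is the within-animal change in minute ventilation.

Run a low-dose, early-harvest pilot first, sampling lung and every other organ where body-wide data show both drivers expressed. Brainstem staining cannot establish specificity, because adult lung interstitial macrophages express both genes and are eliminated by roughly a tenth of the dose that lowers microglial numbers. Check this approximate gap with single doses of 0, 50, 150 and 500 ng. Count microglia and interstitial macrophages, excluding alveolar cells, on days 1, 3 and 7, as lung recovery can begin by recording day. If both populations fall, altered ventilation cannot be assigned to microglia alone.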